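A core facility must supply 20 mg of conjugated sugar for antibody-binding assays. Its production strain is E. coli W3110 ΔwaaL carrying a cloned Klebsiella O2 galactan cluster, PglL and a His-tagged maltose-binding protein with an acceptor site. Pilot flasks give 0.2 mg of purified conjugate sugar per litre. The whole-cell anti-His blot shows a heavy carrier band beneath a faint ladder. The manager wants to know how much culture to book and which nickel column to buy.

**1. What would booking 100 litres straight away get wrong?**

It treats a possibly avoidable low yield as fixed, and commits resin mostly to unmodified carrier. Quantify conversion first on an unsaturated blot as G/(G+U), using background-corrected signals for the whole ladder (G) and unmodified band (U). Verify the ladder with galactan antiserum and a control lacking PglL.

**2. If conversion is low, what should precede ordering?**

Confirm galactan synthesis in a ligase-positive host, then try deleting wbbH through wbbL by Lambda Red, excising the marker and keeping wecA. K-12 makes no O-antigen, yet its leftover O-antigen genes can suppress conjugation even without WaaL. With this glycan and enzyme, removal can raise sugar yield roughly tenfold. Evidence covers few carriers, so compare both hosts with identical plasmids and induction.

**3. How should the run be sized?**

Divide 20 mg by the purified sugar yield per litre in the final host. Conversion alone can rise merely because carrier expression falls. Choose the column from that host's total tagged protein load, since both forms bind.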